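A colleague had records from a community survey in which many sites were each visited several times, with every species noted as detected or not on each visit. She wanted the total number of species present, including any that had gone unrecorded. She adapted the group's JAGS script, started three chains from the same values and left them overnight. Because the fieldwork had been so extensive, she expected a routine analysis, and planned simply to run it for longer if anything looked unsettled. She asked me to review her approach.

The script fits a data-augmented occupancy model, which adds all-zero species records and calculates richness N as the sum of binary inclusion indicators. That suits her question, but extensive fieldwork is no assurance of convergence. In JAGS with a Beta(0.001, 1) inclusion prior, the worst R-hat values for N, above 1.5 and sometimes infinite, arise when almost no species were missed. The indicators then mix very slowly, and extra iterations may not help. Other samplers, parameterizations or priors may behave differently. I recommended these steps.

1. Keep that beta prior, and give the logit-scale community means normal priors with a standard deviation near 2.25. Very wide normals and uniform inclusion encourage excessive upper limits.

2. Establish how complete the survey is. With S sites, J visits, occupancy ψ and detection probability p, a species is missed with probability [1 − ψ(1 − (1 − p)^J)]^S. Average this over the community distributions from a pilot fit.

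3. If the average is near zero, as seems likely here, expect high R-hat for N. Assess the hyperparameters separately, since they often converge anyway, and plot N for each chain. Start the chains with different indicators, because chains all stuck at the observed count look precise. Report any persistent sticking with the estimate.

4. If it exceeds about 15–20%, expect easier mixing but a wide, often inflated estimate. Conclude only that species may have been missed.

5. Add all-zero records until under 1% of draws fall in the top tenth of the range from the smallest sampled N to the ceiling, or cap N at a known regional pool.

6. Refit with other priors and covariates, since omitted predictors can give precise underestimates. Examine the lower tail of fitted detectability, because overstating it raises N and understating it lowers N. No check excludes a group of nearly undetectable species.

If she can do without N, a fixed species list should run considerably faster.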